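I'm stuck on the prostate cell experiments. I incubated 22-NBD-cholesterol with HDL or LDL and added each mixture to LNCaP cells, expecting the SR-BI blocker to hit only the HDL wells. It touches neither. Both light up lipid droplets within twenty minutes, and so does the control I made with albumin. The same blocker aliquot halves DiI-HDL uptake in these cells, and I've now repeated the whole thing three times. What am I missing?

Most likely the probe is entering the cells on its own, which hides SR-BI activity. 22-NBD-cholesterol is much more water-soluble than cholesterol, barely associates with lipoproteins, and fluoresces brightly in lipid droplets. Your albumin control is the giveaway, because it gives the same result without any lipoprotein. The DiI-HDL result shows that both the blocker and SR-BI are working, so I wouldn't repeat this version again.

Here is what I'd do next:

1. Switch to a label that stays with the particle. A BODIPY cholesteryl ester is a practical choice for imaging. Tritiated cholesteryl oleyl ether is better for quantification because cells don't hydrolyse it. Simple mixing loads these poorly, so use an established reconstitution or CETP-mediated transfer method. For unesterified cholesterol, try 21-methylpyrenyl-cholesterol, read in lysates at 330/400 nm. It isn't detectably esterified, so don't score it by droplets.

2. Remove unincorporated label by gel filtration or reflotation, and check that fluorescence tracks with the lipoprotein. Even the pyrene probe enters nonspecifically when free, and cleanup alone won't stop NBD-cholesterol from exchanging.

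3. Start with 10 to 20 µg lipoprotein protein/mL in serum-free medium with 0.5% fatty-acid-free BSA, sampling at 30, 60 and 120 minutes. Preincubate with the blocker as you did for DiI-HDL, and include a 40-fold excess of unlabelled lipoprotein to define background.

The NBD probe's dependence on SR-BI varies between labs and cells, so check it in yours. With what you have, add it without any carrier to live and lightly formaldehyde-fixed cells, with and without blocker. Droplet staining in the fixed cells suggests that no active uptake is needed, though SR-BI knockdown is the firmer test. You can also sample live cells at two, five and ten minutes, in case an early SR-BI contribution is hidden by twenty.

With the pyrene probe, expect partial inhibition for HDL and little or none for LDL. Bear in mind that SR-BI can also take up lipid from LDL, so even a good tracer may show some inhibition in those wells. LDL receptor knockdown would separate the two routes.

If you mainly need to compare HDL and LDL delivery, the quickest fallback is DiI-HDL alongside DiI-LDL, reported as lipoprotein lipid uptake rather than cholesterol uptake.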